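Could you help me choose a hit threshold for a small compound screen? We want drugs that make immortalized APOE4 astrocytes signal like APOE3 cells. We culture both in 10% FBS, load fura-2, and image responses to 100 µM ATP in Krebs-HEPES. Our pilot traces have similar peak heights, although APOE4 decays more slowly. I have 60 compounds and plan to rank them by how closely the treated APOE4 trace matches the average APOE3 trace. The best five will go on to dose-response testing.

Ranking against a saline-recorded control is standard, but your APOE3 target is probably inflated. Losing serum raises its peak to APOE4 height within five minutes. A compound that brought APOE4 down to the serum-fed APOE3 level could therefore be rejected for overshooting.

Rebuild the reference before choosing a threshold.

1. Add 10% FBS from one reserved lot to the washes, the 20-30 minute de-esterification, the bath, and the compound and ATP solutions. B27 and lipoprotein-deficient serum also hide the gap.
2. Across three or more passages, compare both lines in serum, after five minutes without it, and after five minutes of restoration. Test the genotype-by-medium interaction and confirm with another lot, since the evidence covers only one pair of lines.
3. Measure the peak rise, P, in background-corrected F340/F380. Expect APOE4 to be two to three times higher in serum.
4. If that gap appears, screen in serum and calculate rescue = (P of vehicle APOE4 − P of treated APOE4)/(P of vehicle APOE4 − P of vehicle APOE3).

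Set the threshold beyond vehicle variability, favor nontoxic compounds scoring near 1, and assess decay separately.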